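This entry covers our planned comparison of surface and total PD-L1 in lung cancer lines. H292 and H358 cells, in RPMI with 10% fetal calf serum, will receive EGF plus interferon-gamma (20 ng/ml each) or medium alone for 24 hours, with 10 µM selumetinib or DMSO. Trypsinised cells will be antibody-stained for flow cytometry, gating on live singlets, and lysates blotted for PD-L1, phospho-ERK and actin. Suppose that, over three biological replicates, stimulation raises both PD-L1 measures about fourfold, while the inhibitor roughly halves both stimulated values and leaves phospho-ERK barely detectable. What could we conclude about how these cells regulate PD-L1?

Selumetinib inhibits MEK1/2 through an allosteric pocket outside the conserved ATP site, which makes it unusually selective. Flow cytometry reports surface PD-L1 per live cell, while the blot reports the total pool.

Since 10 µM is more than is needed to block MEK, could toxicity or another target explain the fall? Dead cells are excluded from the flow measurement, the blot is normalised to actin, and MEK inhibition for 24 hours mainly slows growth. The near loss of phospho-ERK confirms that the intended pathway is blocked, and there is no good reason to invoke another target.

We could conclude that EGF plus interferon-gamma induces PD-L1 in both lines and that full induction depends on MEK–ERK signalling. Because surface and total protein move together, regulation acts mainly on the amount of PD-L1, with no need to propose redistribution. The fall from fourfold to about twofold removes roughly two-thirds of the increase over untreated cells, and the remainder persists with little or no ERK activity.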